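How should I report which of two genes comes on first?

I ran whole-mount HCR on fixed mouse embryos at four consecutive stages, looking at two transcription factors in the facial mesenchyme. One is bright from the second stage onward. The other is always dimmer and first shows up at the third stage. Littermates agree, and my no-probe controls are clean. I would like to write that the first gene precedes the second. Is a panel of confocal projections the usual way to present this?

Your later gene is also your dimmer gene, and you are looking for it in dense tissue. Fixed whole mounts can miss faint early expression there, so two genes that start together can seem to start in sequence. Littermates would share that bias, and no-probe controls only measure background. Adding probe or finding signal in another organ would not validate the blank face either.

Before making the figure, date both genes on fresh-frozen sections. These are conventional starting settings.

1. Dissect quickly in cold, RNase-free PBS, and stage by morphology.
2. Embed each head unfixed in OCT, freeze it immediately on dry ice, and store it at −80°C.
3. Collect serial 12–20 µm sections on charged slides, covering the entire region.
4. Fix the slides in cold 4% paraformaldehyde for about 15 minutes.
5. Give them five minutes each in 50%, 70%, 100% and fresh 100% ethanol, then rinse in PBS. Skip protease at first.
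6. Prehybridize at 37°C for 10–30 minutes, hybridize with both probe sets at 4–16 nM, and wash and amplify as usual. Pick the concentration by signal over background in the youngest positive facial tissue.
7. Put the dim gene in a channel with little autofluorescence, and hold the confocal settings constant.

Count a stage as positive when signal exceeds no-probe controls in adjacent sections and several embryos. Include the stages that were blank in whole mount, and go younger until the sections are negative. If your youngest stage is positive, write "at or before" that stage. Name the preparation alongside each onset, and call the order unresolved if the genes appear together.

The evidence behind this advice is narrow and qualitative, so your lag may prove real. Sections of your second stage are the quickest way to begin checking.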